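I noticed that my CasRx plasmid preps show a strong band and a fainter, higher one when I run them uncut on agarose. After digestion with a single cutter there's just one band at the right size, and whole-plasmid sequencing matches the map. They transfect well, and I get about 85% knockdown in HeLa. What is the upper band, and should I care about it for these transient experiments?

The upper band is almost certainly nicked, open circular plasmid, and you don't need to worry about it. A single strand break relaxes the supercoils, so the same molecule runs more slowly than your strong supercoiled band. Nearly every prep contains some.

It could also be a little plasmid dimer, which likewise gives one correctly sized band with a single cutter and is fine for transient expression. With a clean digest, matching sequence and 85% knockdown, keep using these preps. I would only make a fresh one if the upper band became dominant and transfection efficiency dropped.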